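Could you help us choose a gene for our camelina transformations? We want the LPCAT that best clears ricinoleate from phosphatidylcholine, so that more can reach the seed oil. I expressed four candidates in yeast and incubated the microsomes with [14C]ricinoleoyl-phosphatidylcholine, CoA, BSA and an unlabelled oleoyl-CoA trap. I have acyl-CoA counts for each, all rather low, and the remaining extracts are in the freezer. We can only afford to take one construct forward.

Count the free ricinoleic acid in your chloroform phases, after thin-layer separation, before choosing anything. Yeast microsomes hydrolyse ricinoleoyl-CoA roughly five times faster than oleoyl-CoA, and neither BSA nor your trap rescues it, so your present counts miss nearly all the product. Rank the candidates by free acid plus acyl-CoA, including that on the precipitated BSA, minus the same sum for empty vector. Then repeat with the CoA scavenger DTNB in excess over free thiols. Release through LPCAT should almost vanish, whereas phospholipase release should persist and earns a candidate no credit.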